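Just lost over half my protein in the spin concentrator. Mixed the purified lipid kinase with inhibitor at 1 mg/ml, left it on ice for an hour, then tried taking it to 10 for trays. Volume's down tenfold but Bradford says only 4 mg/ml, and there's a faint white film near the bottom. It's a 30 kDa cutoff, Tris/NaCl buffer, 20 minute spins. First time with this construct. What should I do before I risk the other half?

The film suggests that protein precipitated at the bottom of the concentrator, where long spins push the local concentration far above the average. Keep the other half dilute while you test small aliquots.

1. Find the missing protein. Rinse the membrane gently with buffer, then run the rinse, film, flow-through and clarified retentate on a gel. Protein in the film supports precipitation, while a strong flow-through band means a leaking device.
2. Concentrate more gently. Spin for 3 to 5 minutes at about 2,000 g and 4 °C, mixing between spins. Stop when concentration no longer rises as volume falls.
3. If it still precipitates, improve the buffer. Try 300 mM NaCl, 5% glycerol and 1 mM TCEP, at least one pH unit from the pI.
4. Compare aliquots with and without inhibitor at matched DMSO, below 2%. If only the complex clouds, reduce the compound to about 1.5 equivalents or add it after concentrating.
5. If you lose protein without any visible precipitate, suspect adsorption and switch membrane material, for example from PES to regenerated cellulose.

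You may not need 10 mg/ml at all. Spin the sample you have hard for ten minutes, remeasure it and, if it stays clear, set a screen today. Plenty of proteins crystallize at 3 to 5 mg/ml, and I'd only push higher if most drops stay clear.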